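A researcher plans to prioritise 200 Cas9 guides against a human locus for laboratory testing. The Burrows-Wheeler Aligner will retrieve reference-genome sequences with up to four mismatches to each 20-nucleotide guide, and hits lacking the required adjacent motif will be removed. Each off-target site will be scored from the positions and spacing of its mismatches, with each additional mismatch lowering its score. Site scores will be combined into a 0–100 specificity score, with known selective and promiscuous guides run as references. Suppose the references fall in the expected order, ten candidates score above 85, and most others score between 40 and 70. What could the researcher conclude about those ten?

Let's start with what raises a score: finding few similar sites, or only sites whose mismatches should hinder cutting. A missed site would therefore flatter a guide, so we should ask whether the aligner finds them all. BWA can enumerate four-mismatch hits, provided it searches beyond the best matches and its reporting limits are raised. If it were returning only near-perfect hits, we would expect scores to pile up near 100. Instead, most fall between 40 and 70 and the references sort correctly, which argues against a gross failure. An individual repetitive guide could still exceed a hit limit, but we can readily check that in the output.

Next we consider what the model omits. Mismatch identity, bulges, alternative motifs and variants in the actual cells all affect cleavage. Any of these could give one high-scoring guide a real off-target site. To undo the prioritisation, though, they would have to outweigh the differences in ordinary near-matches across the whole shortlist. That is unlikely with a gap from 70 or below to above 85, although it could easily reshuffle guides a few points apart.

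So we can conclude that these ten have the best predicted specificity against the reference genome, are likely as a group to cut fewer unintended sites, and are sensible ones to test first. A score of 85 is not an 85% probability of clean editing, and it does not measure on-target activity. We take them forward and measure both editing efficiency and off-target cleavage in the intended cells.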